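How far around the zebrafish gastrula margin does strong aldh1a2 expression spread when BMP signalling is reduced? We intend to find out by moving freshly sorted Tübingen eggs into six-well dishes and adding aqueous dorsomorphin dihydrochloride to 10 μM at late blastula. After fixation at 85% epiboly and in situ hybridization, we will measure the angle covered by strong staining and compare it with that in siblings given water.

A quick run could give nearly equal angles and wrongly suggest that BMP does little to confine aldh1a2. The better procedure follows from what produces the measurement.

The quantity of interest is the mean treated angle minus the mean control angle. It depends both on the gene's response to dorsalization and on how much dorsalization the treatment achieves. In dechorionated Tübingen embryos, this dose achieves a moderate amount, and strong aldh1a2 extends towards the ventral midline. Embryos left in their chorions are dorsalized much less, although this is the less assured of the two findings.

The chorion may restrict access, or removing it may sensitize the embryo. Either possibility leads to the same step, which is to dechorionate before dosing. Since handling could itself contribute, controls must undergo identical removal.

So remove all chorions, and at late blastula add 5 μL of 10 mM stock, or of water, per final 5 mL. At 85% epiboly, confirm loss of ventral cyp26a1 in treated siblings, then measure the angles. Should intact embryos give a difference near zero, redo the experiment without chorions at the same concentration.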